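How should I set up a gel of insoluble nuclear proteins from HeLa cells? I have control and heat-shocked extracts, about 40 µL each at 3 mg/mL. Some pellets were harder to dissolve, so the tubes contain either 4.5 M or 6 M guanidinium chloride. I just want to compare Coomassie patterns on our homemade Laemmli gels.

Guanidinium precipitates SDS and distorts an ordinary run, but you can probably skip cleanup. Bring every extract to 3 M by adding V(C/3 − 1) of water, where V is its volume and C its molarity. Mix 4:1 with 5× Laemmli buffer, boil, and promptly load equal protein. Hold at 80 V until the wells contain precipitate and the dye has entered the stacker. Only then switch off, flush the wells, replace the running buffer and resume. The deposit doesn't mean your protein is gone. Evidence is limited, so check known proteins with and without guanidinium in distant lanes.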